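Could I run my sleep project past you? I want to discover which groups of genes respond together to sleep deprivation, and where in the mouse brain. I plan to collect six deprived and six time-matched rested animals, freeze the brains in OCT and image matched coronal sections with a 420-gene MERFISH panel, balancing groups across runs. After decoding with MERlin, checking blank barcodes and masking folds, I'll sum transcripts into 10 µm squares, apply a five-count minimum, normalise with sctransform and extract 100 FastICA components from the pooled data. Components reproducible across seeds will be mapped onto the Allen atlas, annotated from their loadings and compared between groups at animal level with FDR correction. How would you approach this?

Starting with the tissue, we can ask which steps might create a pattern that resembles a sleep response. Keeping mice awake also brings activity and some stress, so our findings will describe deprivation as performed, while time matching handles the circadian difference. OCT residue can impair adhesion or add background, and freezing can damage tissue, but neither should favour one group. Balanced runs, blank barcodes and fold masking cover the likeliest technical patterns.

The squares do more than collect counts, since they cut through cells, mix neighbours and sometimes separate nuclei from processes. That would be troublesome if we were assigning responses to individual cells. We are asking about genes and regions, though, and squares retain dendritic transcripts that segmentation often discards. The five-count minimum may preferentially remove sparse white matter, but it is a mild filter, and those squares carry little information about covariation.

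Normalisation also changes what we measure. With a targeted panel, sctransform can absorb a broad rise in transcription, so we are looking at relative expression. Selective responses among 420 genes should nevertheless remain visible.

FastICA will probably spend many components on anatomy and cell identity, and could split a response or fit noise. How far could that splitting go? Genes share a component only if they visibly vary together, and a 10 µm square may hold as few as five transcripts from 420 genes. Most members of a programme could be missing from any one square. Each gene then looks like a separate series of rare spikes, just the kind of signal ICA seeks. We risk getting many single-gene components, stable across seeds and even responsive to deprivation, without learning which genes belong together.

We can afford to trade resolution for counts, since we are mapping regions and ICA can unmix overlapping cell types. A 40 µm square pools sixteen of the present ones.

I would start there and check widths from 10 to 90 µm, counting the genes in each component whose loadings lie at least three standard deviations from the mean. We should fix a width safely above the point where single-gene components become common, and only then test for sleep effects.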